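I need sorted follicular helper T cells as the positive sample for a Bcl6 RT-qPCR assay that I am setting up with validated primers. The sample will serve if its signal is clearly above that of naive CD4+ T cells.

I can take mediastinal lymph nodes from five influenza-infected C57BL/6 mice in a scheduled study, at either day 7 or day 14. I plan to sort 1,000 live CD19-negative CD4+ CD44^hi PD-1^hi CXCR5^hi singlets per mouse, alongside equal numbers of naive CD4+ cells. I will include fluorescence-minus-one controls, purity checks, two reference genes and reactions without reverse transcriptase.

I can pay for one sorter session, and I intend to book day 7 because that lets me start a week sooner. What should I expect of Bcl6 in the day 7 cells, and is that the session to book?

Bcl6 rises early in follicular helper differentiation, within the first few days of priming, and it helps establish the very phenotype I am sorting on. By day 7 of influenza infection, the draining mediastinal nodes should contain a clear population high in both CXCR5 and PD-1. Germinal centres will be more mature at day 14, and the cells might then be more frequent or express somewhat more Bcl6 (results on such a Bcl6 rise differ between labs), but I only need a signal clearly above naive.

Could the day 7 gate be filled with ordinary activated cells? PD-1 is widespread on effectors at that stage, and some express CXCR5 transiently. Requiring high levels of both should still enrich strongly for follicular helpers, and a few stray effectors would only dilute the signal modestly. Germinal centre B cells could give a misleading positive, but CD19 exclusion and singlet gating remove them and most conjugates, and the purity check will show whether the sort worked.

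Naive CD4+ cells do contain some Bcl6 transcript, and the gene is also regulated after transcription, so I should not expect a blank comparator or assume that the RNA difference will mirror protein staining. A difference of severalfold is a reasonable expectation. That would be a couple of cycles or more, which five paired samples should resolve comfortably.

The small input does not look like an obstacle either. An inflamed mediastinal node should supply 1,000 gated cells, and that is ordinarily enough to measure a moderately expressed transcript with validated primers. Activated cells contain more RNA than naive ones, so normalising to reference genes may give a smaller difference than comparing equal cell numbers, but I doubt it would erase it, and having two references will help me see if one shifts. The reactions without reverse transcriptase cover genomic DNA.

I am fairly confident that the day 7 cells will show Bcl6 clearly above naive cells. Waiting a week might buy a larger margin, but my criterion does not call for one. I will book day 7 and run the sort as planned.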